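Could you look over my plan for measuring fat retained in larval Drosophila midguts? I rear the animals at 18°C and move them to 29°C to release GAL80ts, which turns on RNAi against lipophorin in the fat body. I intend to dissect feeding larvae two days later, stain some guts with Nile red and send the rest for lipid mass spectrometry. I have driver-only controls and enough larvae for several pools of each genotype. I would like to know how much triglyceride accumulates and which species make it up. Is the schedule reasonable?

Yes, keep your two-day induction. Long shifts cause trouble when export is blocked with dominant-negative dynamin in enterocytes. There, droplets accumulate for several hours and are much reduced by a day, possibly because uptake also fails, so one harvests at around 6 hours. You are depleting lipophorin, which produces sustained retention. RNAi also needs time to lower the protein already in circulation, so cutting the induction to a few hours could leave you with little effect.

I would proceed in the ordinary way.

1. Collect eggs over a short interval and rear both genotypes at 18°C, on the same food and at similar density.
2. Move both to 29°C for the planned two days. Offset the start times if dissection will take long, so that the pools are treated alike.
3. Harvest feeding larvae of matched stage. Lipophorin loss can slow growth, so check their stage directly as well as recording their age.
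4. Confirm the knockdown in siblings, ideally by blotting haemolymph for lipophorin. Stain their guts with Nile red, using identical imaging settings for both genotypes. You should see heavy droplet loading in the knockdown.
5. Dissect the midguts in cold buffer and remove any attached fat body, which would contaminate the triglyceride measurement. Treat gut contents the same way in every sample, and freeze the pools promptly.
6. Measure total triglyceride in a spare pool of each genotype and use that to set the amount of internal standard. Add the standard before extraction, and run the samples in random order.
7. Normalise to polar lipid. Report total triglyceride relative to controls and each species as a share of that total, treating independent pools as your replicates.

If loading turns out to be weak, check how much lipophorin remains. With incomplete depletion, a longer induction or a stronger RNAi line is a sensible next step.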